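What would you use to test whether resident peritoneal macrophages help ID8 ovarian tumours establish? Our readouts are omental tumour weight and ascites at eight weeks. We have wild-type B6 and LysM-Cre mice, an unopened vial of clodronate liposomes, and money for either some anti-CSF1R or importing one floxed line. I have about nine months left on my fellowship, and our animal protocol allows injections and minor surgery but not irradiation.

I'd use the clodronate as a short pretreatment and spend the money on anti-CSF1R as an independent check. Importing and crossing a floxed line, then waiting eight weeks for tumours, would swallow your nine months.

Give 12.5 µl of 5 mg/ml liposomes i.p., made up to 250 µl with PBS, then inject around 5 million ID8 cells a week later. The low dose limits inflammation, and the gap lets monocytes recover while resident cells stay low. Pilot this in three mice per group at 24 hours and one week, counting F4/80-high cells, their TIM4-positive fraction and neutrophils in lavage, omentum and liver. Replacements initially lack TIM4, so totals alone can hide losses. Go up to 100 µl of stock if cavity depletion falls short. Then compare clodronate, empty liposomes and PBS in 10 to 12 females each.

For the second cohort, a reasonable start is 400 µg of AFS98 or isotype i.p., three times in the week before implantation. Verify depletion, which can be partial. Avoid dosing throughout, as that also hits recruited tumour macrophages. Both treatments reach beyond the cavity: even low-dose clodronate removes most Kupffer cells and probably some omental macrophages, which could itself alter omental tumour growth. Before crediting cavity cells, add back sorted congenic peritoneal macrophages after clodronate and check where they settle, as some enter the depleted omentum. LysM-Cre with floxed Gata6 is more selective, but only practical if a collaborator has crossed mice ready.

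Check your line's pace now, because parental ID8 often needs 10 to 12 weeks to produce ascites, whereas Trp53-null ID8 may reach humane endpoints before eight. Add a few mice for omental histology at two weeks, which tests establishment directly and gives you an early answer.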